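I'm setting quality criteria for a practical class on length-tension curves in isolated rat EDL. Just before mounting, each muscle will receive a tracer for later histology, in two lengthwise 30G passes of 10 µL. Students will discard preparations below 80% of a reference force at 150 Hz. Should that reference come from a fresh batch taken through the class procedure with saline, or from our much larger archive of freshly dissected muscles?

Your class specimens will be punctured, and the archived ones weren't. That small difference can shift a benchmark a long way in tissue made of elongated cells, probably because a thin track disables each cell along its route. Against the archive, well-dissected muscles would fail your cutoff, and students would be blamed for a loss built into the protocol.

Those two passes leave an EDL with only about 70% of its maximal specific force. The needle accounts for the drop, with nothing detectable added by 20 µL of saline, and 150 Hz is squarely where it shows.

Use the fresh batch, with the same pass number, length, direction and timing as the class. Include some untreated muscles, which should match the archive, and some needle-only ones, which should match saline. Check the tracer against saline too, then set your cutoff at 80% of the measured saline mean.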